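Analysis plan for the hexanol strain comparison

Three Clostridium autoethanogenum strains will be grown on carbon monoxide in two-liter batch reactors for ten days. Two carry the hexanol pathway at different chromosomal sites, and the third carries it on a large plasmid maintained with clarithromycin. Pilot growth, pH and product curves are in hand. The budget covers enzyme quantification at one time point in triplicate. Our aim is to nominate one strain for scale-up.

The customary mid-exponential harvest can come before the strains diverge, flattering a plasmid whose expression later falls despite clarithromycin. Because that late change may distinguish the producers, we will harvest as each strain enters stationary phase. Its pilot curve will locate the plateau, and we will sample with gas flowing, before density declines. Under matched pH and antibiotic conditions, strains will be ranked by nanograms of pathway enzyme per microgram of soluble protein. Evidence that this ranking predicts production is limited, so final hexanol titers will settle any disagreement.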